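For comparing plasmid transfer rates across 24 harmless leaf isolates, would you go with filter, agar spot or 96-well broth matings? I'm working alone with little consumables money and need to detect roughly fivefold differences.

I'd use agar spots, which are cheap and suit plasmids that transfer poorly in liquid. Mix washed, density-matched cultures 1:1, spot 10 µL on evenly dried plates from one batch, and mate for a fixed four to six hours to limit growth differences. Resuspend each spot and count donors, recipients and transconjugants by drop plating dilutions. Four replicates on separate days, each including a reference strain, should usually resolve fivefold differences on a log scale.

- Filters are better for isolates that stick to agar or swarm, and for confirming key results.
- Broth in 96-well plates is quickest if your plasmid transfers well in liquid.

First test every parent on your selective plates, because leaf isolates often have natural antibiotic resistance.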